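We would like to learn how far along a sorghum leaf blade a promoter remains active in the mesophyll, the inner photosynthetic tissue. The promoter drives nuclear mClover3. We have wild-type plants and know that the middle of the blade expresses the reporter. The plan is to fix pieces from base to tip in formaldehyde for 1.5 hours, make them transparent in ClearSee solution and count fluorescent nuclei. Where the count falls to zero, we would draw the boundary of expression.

Start from what makes a nucleus countable. The cell must make the protein, its fluorescence must survive preparation, and its light must reach the objective. Roughly,

signal = original fluorescence × fraction surviving × fraction collected + background.

You want the first factor, but a zero count can come from any of the three. In rice leaf mesophyll, nuclear mClover3 is hard to detect after 1.5 hours of fixation and clearing, while scraping followed by three hours gives strong signal. Whether sorghum behaves alike needs testing. If it does, your boundary could cut through expressing tissue.

The test follows from dealing with each term in turn.

1. Make sure that original fluorescence is present by taking all test pieces from the positive middle of one blade.
2. Obtain a reference with no chemical loss by imaging one piece live. An intact surface scatters light, so first scrape the upper face two or three times with a razor blade. Mount it in phosphate-buffered saline, scraped face towards the objective, and confirm that your cells survive.
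3. Isolate the effect of fixation. Fix two 5 mm pieces under vacuum for 1.5 hours in fresh 4% formaldehyde with 0.1% Silwet L-77, and wash twice in saline. Scrape one just before imaging it.
4. Isolate the effect of clearing. Gently agitate the other in ClearSee for four days to four weeks, changing the solution every one to three days, and image it.
5. Establish background for each piece with identically treated wild type at the same depth and settings.
6. Compare cut edges with centres, since bright edges can conceal loss elsewhere.

If nuclei stay distinct from background throughout, keep your preparation. If they fade on clearing or persist only at edges, first try scraping before three hours of fixation, and repeat the test. If that fails, or fixation alone removes the signal, map the boundary in live, scraped leaves.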